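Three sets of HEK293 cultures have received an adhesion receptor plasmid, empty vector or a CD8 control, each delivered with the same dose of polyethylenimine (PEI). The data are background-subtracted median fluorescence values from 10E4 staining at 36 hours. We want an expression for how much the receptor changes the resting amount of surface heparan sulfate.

Let H be the untreated signal and a the receptor's fold effect on resting heparan sulfate. PEI promotes proteoglycan internalization, leaving a fraction f in vector cells and g in receptor cells. Then:

R = test / vector = (H × a × g) / (H × f) = a × g/f.

Equal dosing does not make g equal f. A receptor that slows the loss gives R > 1 even when a = 1, and it also outstains a nonprotective CD8 control.

Isolating a requires delivery without depletion. Run all three plasmids with Lipofectamine and PEI, harvesting them with untreated cells, without trypsin. Verify that lipid-treated vector cells match H; otherwise, try electroporation. Confirm comparable surface receptor with a probe that does not bind heparan sulfate.

R(lipid) then estimates a, while log R(PEI) − log R(lipid) estimates log(g/f). Obtain its confidence interval from independent transfections.

Signals above H with both reagents support a > 1. Recovery toward H with PEI alone suggests protection. Evidence for protection is sparse, and attributing it to endocytosis requires measuring uptake directly.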